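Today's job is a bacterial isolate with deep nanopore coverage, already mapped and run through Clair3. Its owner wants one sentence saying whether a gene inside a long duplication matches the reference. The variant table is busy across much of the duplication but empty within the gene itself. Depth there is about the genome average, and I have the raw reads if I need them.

I'm tempted to write "identical", but a long duplication with this much variation can shuffle reads between copies. Real SNPs could be sitting uncalled in mixed pileups at perfectly normal depth.

I need allele fractions for both copies, set against single-copy noise. Most of all, I need separate consensuses from reads tied to unique flanking sequence, with the mixtures gone. I'll also run Medaka with the matching model and check it against those consensuses, since its edge here is barely tested. Until that's done, my sentence says "unresolved".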